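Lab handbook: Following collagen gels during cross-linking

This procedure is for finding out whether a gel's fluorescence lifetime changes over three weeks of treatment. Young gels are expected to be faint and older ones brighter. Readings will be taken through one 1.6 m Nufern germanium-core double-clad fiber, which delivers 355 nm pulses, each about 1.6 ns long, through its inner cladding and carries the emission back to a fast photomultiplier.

Calculate each gel's lifetime from the later pulse only, after gating out the fiber's early glow. That glow, which probably originates near the launch, can pass the same filters as collagen emission.

1. Record buffer alone and the faintest gel in all channels at the power you will use. Probes and detectors differ, so the timing needs checking on ours.
2. Check that the buffer trace is unsaturated and settles before the gel pulse starts. The gel's light should lag by about 16 ns, its travel time to the tip and back. If the pulses merge, try more fiber, and subtract the blank if they still do.
3. Start the gate in the dip and retain the gel's entire rise and tail. Clipping either shifts the mean.
4. Within the gate, compute Σ(t × I)/ΣI, where I is the signal at time t. Subtract the instrument response's mean time, including transit, so that travel is not counted as lifetime.
5. Report gated values for every time point. Ungated, faint young gels would read too short, and brightening alone would mimic a lifetime increase.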